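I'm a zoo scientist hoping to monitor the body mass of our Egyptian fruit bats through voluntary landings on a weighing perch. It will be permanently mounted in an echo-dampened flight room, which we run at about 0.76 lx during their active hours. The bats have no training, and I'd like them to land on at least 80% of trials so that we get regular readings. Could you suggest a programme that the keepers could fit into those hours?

Have the keepers raise the lights to 28 lx for the initial sessions. At your usual level, untrained bats won't reach 80% even with about a hundred attempts.

Reward landings until each bat achieves at least 80% for two days straight. Add some 90 more lit trials, as I couldn't vouch for changing over any earlier. Then return to 0.76 lx and train to that standard again, keeping the weighing perch in exactly the same spot. They will pick it up again quickly, landing about four times in five, though with more repeat passes.

You may ask why an animal with sonar should need light to learn this. The cause isn't settled. Sight reaches farther than sonar, so they may learn the room visually and draw on that memory once it is dim. Alternatively, the lit sessions may simply give them easier or longer practice at flying and landing. The programme works whichever is true, so start with the lights up and begin routine weighing once each bat has passed at your normal level.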